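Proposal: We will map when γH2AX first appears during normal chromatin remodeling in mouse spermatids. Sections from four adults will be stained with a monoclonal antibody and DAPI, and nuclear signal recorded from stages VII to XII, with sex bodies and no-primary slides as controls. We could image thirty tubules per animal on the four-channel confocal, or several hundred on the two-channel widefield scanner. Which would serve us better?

Review: An onset is dated by the first faint signal in a compartment, and this compartment has another pressed against it. A little stray antibody on such a neighbor can pass for the beginning of the event, and sampling more cells only repeats the mistake.

Here the neighbor is the developing acrosome. Genuine γH2AX accompanies remodeling at roughly steps 9–12, so acrosomal spots at stage VIII would look like a plausible prelude, and you would date the onset too early. Bright sex bodies cannot exclude a second binding site, and a no-primary slide would be blank either way.

Anti-γH2AX may cross-react with the acrosome, although the evidence is slight and labs disagree about whether round spermatids show the signal. Choose the confocal, which lets you find out locally. Give a well-separated channel to peanut agglutinin at about 5 µg/mL, exclude bleed-through with single stains, and collect planes about 0.3 µm apart. At each stage, inspect orthogonal views for γH2AX tracing the acrosomal cap or ridge. Only where it does should you subtract an acrosome mask, widened by the measured blur, from the DAPI mask. Date the onset from the signal that remains, and confirm it with an independent γH2AX antibody.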